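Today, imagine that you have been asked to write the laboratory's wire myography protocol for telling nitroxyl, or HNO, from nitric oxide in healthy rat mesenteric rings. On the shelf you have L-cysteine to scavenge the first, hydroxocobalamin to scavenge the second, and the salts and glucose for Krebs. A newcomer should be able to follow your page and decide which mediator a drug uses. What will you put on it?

Begin with the buffer, and write EDTA into it. Leave out the chelator, and these arteries relax to Angeli's salt, our standard HNO donor, uninhibited by the 3 mM cysteine you added five minutes ago. Put EDTA in, and the inhibition returns. List about 26 µM as a conventional amount to start from and adjust.

You will want to know why. Probably trace metals are involved. Perhaps they oxidise cysteine, or perhaps copper converts HNO to nitric oxide, though hydroxocobalamin uncovers no such component and so won't warn you of trouble. You don't need to settle the chemistry to choose the buffer.

Next, require complete Angeli's salt curves, with and without cysteine, for every group of animals. Diabetic arteries show inhibition even without EDTA, so one group cannot vouch for another.

Then tell your newcomer how to read the curves. Movement to the right counts, and so does a lower ceiling. Either argues for HNO, though neither is proof. Finish the page with this instruction: a chelator-free negative without its own positive control is inconclusive, so run it again with EDTA.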